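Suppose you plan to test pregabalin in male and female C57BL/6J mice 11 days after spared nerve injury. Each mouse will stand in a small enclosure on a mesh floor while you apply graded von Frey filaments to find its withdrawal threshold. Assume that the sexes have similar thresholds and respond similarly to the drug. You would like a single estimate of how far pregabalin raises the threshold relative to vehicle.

**When can combining the sexes mislead after this injury?**

It can mislead in the place escape/avoidance test, where the injured paw is touched in the dark and the other paw in the light. Vehicle males increasingly choose the light, whereas females can show no detectable increase, so averaging could weaken a drug effect. There, you check each sex's vehicle time course, compare treatments where it rises, and call a sex without a clear rise inconclusive. Unstimulated injured controls are needed to tell avoidance from exploration or habituation.

**Does that concern apply to these measurements?**

No. The outcome is the force at which a mouse withdraws its paw. The animal never chooses between chambers, so its preference for darkness does not enter the score. The sexes also respond similarly, which means that one average represents both fairly.

**How should you analyze the thresholds?**

Use the ordinary combined analysis. Fit log threshold against treatment and sex, and plot individual animals with their sex marked. Report the pooled difference between pregabalin and vehicle with its confidence interval.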